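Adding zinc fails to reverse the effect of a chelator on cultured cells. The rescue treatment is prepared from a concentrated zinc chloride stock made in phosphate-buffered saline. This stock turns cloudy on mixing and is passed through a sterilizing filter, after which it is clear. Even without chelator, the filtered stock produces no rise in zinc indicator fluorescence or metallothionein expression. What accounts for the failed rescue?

The zinc precipitated as zinc phosphate and was removed by the filter. Zinc phosphate is very poorly soluble at neutral pH, so concentrated zinc chloride turns cloudy in PBS, and the clear filtrate contains far less zinc than the label says. The absence of both an indicator signal and metallothionein induction without chelator fits this. The rescue has therefore not really been tested, and its failure says nothing yet about whether the chelator acts through zinc.

Discard the stock and make a new one at 10 to 100 mM in ultrapure water. Zinc sulfate heptahydrate is convenient (28.8 mg/mL gives 100 mM), because it is easier to weigh accurately than hygroscopic zinc chloride. The chloride also works, although it may need a little dilute HCl to clear the haze caused by hydrolysis. Filter only once the solution is completely clear. Make intermediate dilutions in water too, then add them to complete medium with prompt mixing. Micromolar working concentrations generally stay in solution, helped by amino acids and serum proteins.

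Before repeating the rescue, check that the new stock is active. In medium with 10% serum, 50 to 100 µM zinc should induce metallothionein mRNA within 4 to 6 hours in most cell types. Start nearer 5 to 20 µM without serum, where zinc is more toxic. A colorimetric assay with PAR or Zincon, or ICP-MS, comparing the old and new stocks would confirm the loss directly.

Then add zinc together with the chelator, at one and two times its concentration for a 1:1 chelator such as TPEN, alongside vehicle, chelator alone and zinc alone. Simultaneous addition matters because late zinc cannot reverse commitment to apoptosis. If verified zinc still fails to protect, lower the chelator dose and investigate effects unrelated to zinc. Any earlier experiments that used the PBS stock should also be repeated.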